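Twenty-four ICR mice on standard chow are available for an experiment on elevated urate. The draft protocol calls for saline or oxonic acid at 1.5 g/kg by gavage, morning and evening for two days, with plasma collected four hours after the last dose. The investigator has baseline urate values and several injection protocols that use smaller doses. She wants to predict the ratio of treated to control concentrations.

A plasma urate reading reflects the balance of production and removal around the time of sampling. Write production as P, uricase clearance as U, and other clearance as R. At steady state, concentration is P/(U + R). If treatment blocks a fraction f of uricase and multiplies production by a, with R unchanged, then

treated/control = a(U + R)/[(1 − f)U + R].

This is only an approximation, but it shows that a large rise needs substantial inhibition or extra production. Since f depends on absorption and elapsed time, an injected dose cannot tell us its value after gavage. The procedure follows.

First, borrow predictions only where species, strain, route, dose, duration, purine intake and sampling time match. For her regimen, given for one to three days, start with a ratio near one, since inhibition appears incomplete.

Second, choose a way to obtain a rise. Adding 1.5 g/kg inosine to each dose increases production, although urate reaches only about 120 µM. Alternatively, oral potassium oxonate alone at 250 mg/kg daily for seven days can raise urate in male Kunming mice fasted before sampling. Kidney injury can accompany it and must be checked. The size and timing of that rise are uncertain, and the contrast cannot be assigned to strain alone.

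Third, because evidence is limited and laboratories differ, pilot saline and inhibitor at about one, two, four and eight hours. This separates a missed peak from no effect. If using inosine, include it alone and in combination.

Fourth, make sure the baseline is quantifiable, with standards initially extending to 300 µM. Prepare stocks fresh at 0.5 mg/mL, dilute plasma immediately in ice-cold 5% perchloric acid, and measure within a day.

Finally, divide each treated mean by the time-matched saline mean to obtain her prediction. For downstream effects, compare the combination with inhibitor alone, check the inosine group, and confirm urate in the relevant tissue.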